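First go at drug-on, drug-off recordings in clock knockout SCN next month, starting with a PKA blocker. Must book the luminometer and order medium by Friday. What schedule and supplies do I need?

Book four weeks, which covers a 25-day run with two washouts, and reserve a repeat slot if you can. Plan on 24 positions for six slices each of knockout and wild type, with drug or vehicle, using one PER2::LUC animal per slice. With fewer positions, split every group across runs.

1. On day 0, cut 300 µm slices and place each on an insert over 1.2 mL medium. Seal and record at 36 to 37°C every 10 minutes.
2. Record baseline until day 7. Knockout peaks may be irregular, so confirm each slice has some to lose.
3. On day 7, change to drug or vehicle. I'd start with 10 µM H-89 in 0.1% DMSO for four days.
4. On day 11, wash three times for 10 minutes in warm medium and transfer inserts to new dishes. Handle controls identically, because medium changes affect rhythms.
5. Around day 17, transfer every insert to a new dish of fresh medium again. After H-89, Bmal1 knockouts often stay flat until this second washout, even when wild types restart at once. Other knockouts may differ, so score recovery after each change.
6. Record until day 25, counting only repeated peaks as recovery. Then check any flat slices for responsiveness with 10 µM forskolin.

For Friday's order, you need:

1. Get 1 L of phenol red-free DMEM with glutamine and without standard bicarbonate, which covers washes. Make it up with 10 mM HEPES, 0.35 g/L bicarbonate, 2% B27 (order 20 mL) and penicillin/streptomycin.
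2. Buy 100 mg of D-luciferin salt, used at 0.1 mM, and freeze aliquots in the dark.
3. Order 5 mg H-89, forskolin, DMSO, HBSS and vibratome blades.
4. Get 50 Millicell 0.4 µm inserts, 150 dishes (35 mm), 40 mm coverslips and vacuum grease.

H-89 is cheap but hits other kinases and can wash out slowly, so confirm key results with Rp-8-Br-cAMPS, which is more selective but costlier. If knockouts recover poorly after both washouts, try 5 µM or a shorter exposure. Practise on a few spare wild types beforehand, since poor dissections and leaky seals are the usual reasons a first run fails.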